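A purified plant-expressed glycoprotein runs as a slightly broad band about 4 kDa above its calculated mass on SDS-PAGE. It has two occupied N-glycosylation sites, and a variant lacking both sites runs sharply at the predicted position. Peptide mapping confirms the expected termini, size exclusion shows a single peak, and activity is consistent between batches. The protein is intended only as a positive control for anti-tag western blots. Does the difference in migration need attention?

No, this is normal migration for a protein with two N-glycans. Each plant glycan adds roughly 1 to 2 kDa, and glycans bind SDS poorly, which slows the protein a little more. A mixture of glycoforms explains the broad band, and your sharply running variant confirms the cause.

Go ahead and use it as your western control:

- Record the apparent mass alongside the calculated one, so the next user knows where to look.
- Try 10, 30 and 100 ng once, then use the lowest load that gives a clear band.
- Freeze single-use aliquots to keep the signal consistent.

If you ever want a sharper band, use the variant lacking both sites, provided it carries the same tag.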